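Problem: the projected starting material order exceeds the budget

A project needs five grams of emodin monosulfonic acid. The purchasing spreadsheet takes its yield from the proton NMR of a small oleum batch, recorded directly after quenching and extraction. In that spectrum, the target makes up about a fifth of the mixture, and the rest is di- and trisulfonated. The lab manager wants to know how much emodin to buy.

An order based on that spectrum could be three to four times too large, because it counts future product as waste. Removed from oleum, both higher acids revert fully to one monosulfonic acid, so no allowance for lingering disulfonate is needed.

Stir the still-acidic pilot crude in acetonitrile/hexane for about three hours at room temperature. Purify when NMR of each layer and any solid shows no polysulfonated material. Then calculate moles of emodin required as target moles divided by isolated fractional yield. Budget provisionally for about three quarters, and confirm with your pilot before ordering.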